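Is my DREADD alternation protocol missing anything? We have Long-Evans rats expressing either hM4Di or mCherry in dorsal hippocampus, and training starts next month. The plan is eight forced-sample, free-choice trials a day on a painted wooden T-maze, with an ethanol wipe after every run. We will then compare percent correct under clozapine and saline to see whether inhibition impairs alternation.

The usual wipe-and-run protocol can hide a deficit, because ethanol leaves the scratches and wood grain that a partly inhibited rat can use instead. Plan rotated sessions alongside standard ones, making every intramaze cue unreliable. Add a fourth arm to form a rotatable, symmetrical cross. Between sample and choice, rotate it 90° or 180°, varying angle and direction unpredictably. Block whichever arm faces north, release from south, and bait the side of the room not yet visited. Match delays across conditions, and run four or more drug-free rotation sessions first so that the procedure is familiar.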